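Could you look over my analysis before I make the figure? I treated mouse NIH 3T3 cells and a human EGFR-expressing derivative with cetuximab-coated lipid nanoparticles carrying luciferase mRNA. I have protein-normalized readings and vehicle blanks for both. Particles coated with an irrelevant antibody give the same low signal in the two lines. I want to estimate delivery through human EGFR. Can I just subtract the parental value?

Your readings combine assay background, nonspecific uptake, and entry through any receptor the antibody recognizes. Parental subtraction misleads when the host's own receptor contributes, as may happen with cetuximab in hamster cells. That situation calls for blocking both lines with free antibody. Your cells are mouse, however, and cetuximab does not bind mouse EGFR. Your irrelevant-antibody particles also indicate comparable nonspecific uptake.

Go ahead as planned. Remove each line's vehicle blank, subtract parental from engineered within each experiment, and report the mean difference with its uncertainty across independent repeats.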